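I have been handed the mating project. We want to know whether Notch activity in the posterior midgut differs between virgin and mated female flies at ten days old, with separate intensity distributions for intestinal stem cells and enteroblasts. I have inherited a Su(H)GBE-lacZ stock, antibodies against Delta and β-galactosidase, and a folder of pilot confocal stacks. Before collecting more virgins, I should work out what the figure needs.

The routine choice would be to keep using Su(H)GBE-lacZ, but it leaves stem cells at background even though they have low Notch activity. I would be comparing two distributions of noise, and longer exposures are unlikely to help.

I need E(spl)mβ-lacZ, which is strong in enteroblasts and generally weak but detectable in stem cells. I will request it today.

I also need reporter-free females for background, and reporter females carrying esg-Gal4, temperature-sensitive Gal80 and Notch RNAi. Those will move from 18°C to 29°C as adults for up to a week, beside controls matched for temperature and reporter dosage. Their stem cell signal should approach background. Because knockdown removes bright enteroblasts too, I will check that normal stem cells without a bright neighbour carry signal.

I will classify progenitors by Delta, measure mean β-galactosidase inside eroded three-dimensional masks, and subtract the median of matching reporter-free cells. Every value gets plotted, with no positivity cutoff. The evidence for this reporter is qualitative, so I cannot translate intensity ratios into fold changes in Notch activity.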